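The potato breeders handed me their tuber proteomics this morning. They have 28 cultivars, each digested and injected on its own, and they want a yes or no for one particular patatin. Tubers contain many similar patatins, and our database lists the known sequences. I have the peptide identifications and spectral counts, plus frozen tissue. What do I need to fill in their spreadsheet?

Counting unique peptides is tempting, but a cultivar without this gene could still show a handful. Requiring two could make everything positive, and reserving "no" for zero would have the same effect.

I need breadth and strength together. I will map peptides exclusive to this patatin onto its mature sequence, taking every residue they cover in any cultivar as my denominator. For each cultivar, I will plot the percentage covered against the mean count for one set of non-overlapping exclusive peptides spread along it.

If two clusters emerge, my cutoffs go between them. Strong signal almost everywhere earns a yes, and faint scraps earn a probable no. Other combinations remain undecided, and a continuum gets abundance values only. An abundant patatin common to all cultivars should hold steady, or I will question the runs.

This test has unknown error rates, so I will check representative calls by sequencing.

Had these cultivars shared a tandem mass tag batch, even negatives could look well covered. I would then need intensities relative to known negatives in that batch, plus independent confirmation.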